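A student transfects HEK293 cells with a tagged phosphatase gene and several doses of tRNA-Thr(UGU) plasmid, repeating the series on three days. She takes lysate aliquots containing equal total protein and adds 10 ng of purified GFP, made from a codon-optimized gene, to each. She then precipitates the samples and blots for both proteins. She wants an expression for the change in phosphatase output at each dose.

Divide the phosphatase band T by the GFP band G. With recovery r and phosphatase abundance a, T is proportional to r × a, while G is proportional to r × g, where g is the GFP amount. Thus T/G tracks a/g.

If the cells were translating GFP, extra scarce tRNA could raise g even with few matching codons. Here GFP enters after lysis in a fixed amount, so g is constant. Therefore a(d)/a(0) = [T(d)/G(d)] / [T(0)/G(0)] at dose d. Average the three series to reduce delivery noise.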